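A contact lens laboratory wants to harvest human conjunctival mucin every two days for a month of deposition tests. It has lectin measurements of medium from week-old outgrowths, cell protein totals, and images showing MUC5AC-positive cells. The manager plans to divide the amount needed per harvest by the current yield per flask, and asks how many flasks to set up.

Secreted mucin leaves a reservoir that was already filled in the donor. Over any interval, change in stores = synthesis − release − degradation. Release and staining can therefore continue with zero synthesis, and today's yield cannot predict a month's supply.

It follows that stores and release need separate tracking, per cell protein over equal intervals, on days 7 and 14. Replenishment also requires MUC5AC mRNA and full-size protein, around 500 kDa upward, so compare both with fresh donor epithelium. Calculate flask numbers only if all four hold, and keep checking, since later behavior is uncertain.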